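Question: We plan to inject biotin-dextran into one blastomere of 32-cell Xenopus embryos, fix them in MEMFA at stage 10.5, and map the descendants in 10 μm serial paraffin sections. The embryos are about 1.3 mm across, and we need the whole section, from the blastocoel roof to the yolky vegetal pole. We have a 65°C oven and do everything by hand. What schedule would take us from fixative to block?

Best answer: Your specimens are small, but they are tightly packed inside. Diameter is a fair guide to soaking time only if liquids move through the material at the usual rate. A dense interior may still hold one liquid when the next arrives.

That is probably what happens in yolk, although the explanation is untested. After a half-hour clearing, leftover alcohol would keep wax out of the vegetal cells. They would crumble under the knife, and your map would miss any descendants there.

So clear overnight, despite the usual warning that xylene makes tissue brittle. This is reported to improve sectioning of yolky stages, on one laboratory's experience. After at least an hour in MEMFA, give 24 hours in 70% ethanol, an hour in absolute ethanol and an hour in absolute isopropanol. Leave the embryos in pure xylene for 12–16 hours, then infiltrate with paraffin for one hour at 65°C and embed. Biotin-dextran remains detectable. Cut spare siblings first, and check that the vegetal yolk stays in place and the roof is whole.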